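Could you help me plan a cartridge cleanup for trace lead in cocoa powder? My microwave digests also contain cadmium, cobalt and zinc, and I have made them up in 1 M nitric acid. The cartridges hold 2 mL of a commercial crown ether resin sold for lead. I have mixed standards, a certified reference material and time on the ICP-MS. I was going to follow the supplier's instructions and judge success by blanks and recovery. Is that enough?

Yes, that plan is sound. Recovery becomes misleading when lead is captured on immobilised DNA in dilute buffer, because the backbone and support can retain divalent metals regardless of sequence. Such work calls for a medium that suppresses the background, such as 5 mM MgCl₂ at pH 6.0, and a control DNA cartridge. Your binding agent is a crown ether working in strong acid. There is no DNA backbone and no claim about sequence to test, so proceed conventionally.

1. Prepare a digestion blank, the reference material, an unspiked sample and a matching spiked sample. Choose a spike that roughly doubles the expected lead, and keep the total well below the stated capacity.
2. Condition each cartridge with about 10 mL of 1 M nitric acid. Use the supplier's volumes wherever they differ from these starting values.
3. Load the digest at about 1 mL per minute and save the effluent.
4. Rinse with about 10 mL of the same acid. Cadmium, cobalt and zinc are poorly retained and should leave during loading and rinsing.
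5. Strip the lead with the recommended eluent, for example 20 mL of 0.1 M ammonium citrate. On the first run, collect a further portion to confirm that stripping is complete.
6. Measure all four metals in each fraction, using an internal standard and calibrants matched to the solution.
7. Calculate spike recovery as 100 × (lead mass found in the spiked sample − lead mass found in the unspiked sample) / lead mass added.

Accept the procedure if the blank is small relative to your samples, the spike meets your laboratory's limits and the reference result agrees with its certificate. If lead appears in the loading effluent, apply less digest, since cocoa is rich in potassium and large amounts compete for the crown ether. Otherwise, go on to your samples.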